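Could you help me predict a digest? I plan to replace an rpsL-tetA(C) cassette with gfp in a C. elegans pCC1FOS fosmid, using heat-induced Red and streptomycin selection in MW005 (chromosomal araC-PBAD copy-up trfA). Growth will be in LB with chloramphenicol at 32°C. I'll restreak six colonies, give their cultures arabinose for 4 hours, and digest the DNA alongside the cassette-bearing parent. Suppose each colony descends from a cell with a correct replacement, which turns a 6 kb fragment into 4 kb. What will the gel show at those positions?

I'll follow a cell from the heat pulse onward. It briefly makes Red proteins, replaces the cassette, and returns to 32°C, where Red is repressed again. With no arabinose around, its fosmid stays at about one or two copies, so any unmodified sister copy segregates away within a few divisions.

Could leaky trfA leave it carrying a lasting mixture of modified and parental fosmids? That would require appreciable oriV firing, whereas a single chromosomal PBAD copy is tightly controlled without inducer. Moreover, the cassette's wild-type rpsL makes streptomycin sensitivity dominant, so descendants retaining it are selected against. Restreaking purifies the lineage further. Slight leakiness might reduce the number of colonies recovered, but should not leave a visible parental band in these clones.

Next the cell meets arabinose, makes TrfA and amplifies whichever fosmid it holds. I might worry about worm repeats rearranging at high copy number, but four hours is brief, the host is recA deficient, and Red remains off at 32°C. A rearrangement would have to take over a substantial share of the molecules to show on the gel, which is unlikely. At harvest, the cell should simply contain many copies of the correct construct.

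I therefore expect all six clones to show the 4 kb band and lack the 6 kb band, while the parent shows 6 kb and lacks the new 4 kb band. All other fragments should match, and the new band should have the intensity appropriate to its size, provided no unrelated fragment comigrates at either position.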